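A liver researcher would expect cells containing the enzyme that activates carbon tetrachloride to be hurt by it. But mice whose blood vessels cannot release Wnt signals can retain some staining for that enzyme and escape detectable injury from a single dose, possibly because too little chemical is converted.

Immunologists meet a similar surprise. Antibody-producing B cells can register the messenger IL-13 within minutes, yet barely respond a day later, because a clipped form of its receptor passes on the first signal and obstructs what follows. In both fields, a real sign of readiness falls short of the result.

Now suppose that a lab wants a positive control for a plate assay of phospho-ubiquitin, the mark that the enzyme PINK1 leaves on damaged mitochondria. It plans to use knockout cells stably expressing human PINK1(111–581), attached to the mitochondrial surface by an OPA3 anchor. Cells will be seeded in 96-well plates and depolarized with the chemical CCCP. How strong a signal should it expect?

Plenty of well-placed enzyme is another sign of readiness, comparable to the liver stain or that first immune signal. Activation must still follow, so a forecast based on quantity runs high, and blank wells could condemn a good assay.

The lab should expect little or nothing. This fusion can accumulate without detectably phosphorylating ubiquitin or its partner Parkin, probably because it misses TOM, the mitochondrial entry gate. Results elsewhere are mixed, including reports that anchored PINK1 attracts Parkin, so a check is needed. The safer control is normal PINK1, or a version routed through TOM by an HSP60 targeting segment, with the helix starting at residue Ile111 intact. Give each candidate and the inactive D384A mutant three hours of solvent or 10 µM CCCP, and confirm phospho-Ser65 ubiquitin by immunoblot before filling any plates.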